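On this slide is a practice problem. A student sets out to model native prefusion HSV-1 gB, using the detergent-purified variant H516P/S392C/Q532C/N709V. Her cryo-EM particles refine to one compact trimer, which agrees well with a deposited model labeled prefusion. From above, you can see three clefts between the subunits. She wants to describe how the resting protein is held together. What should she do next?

She should image wild type, because agreement with another engineered protein cannot tell her what is native. Those clefts mark the primed state, in which the central helices splay and kink and domain II slips downward.

Why did her construct end up there? The proline was meant to block the straight postfusion helix. Unfortunately, the closed trimer depends on a straight helix too. Her disulfide cannot rescue it, since residue 532 lies down the helix, in the direction that the 392 loop travels during opening.

Have her express tagged residues 31–904, unmutated and behind a signal peptide, in human suspension cells. After DDM/CHS extraction at pH 8, the natural restraints should keep something like 80% closed. That estimate has had little replication, so she must subclassify in three dimensions and count the trimers with tight, straight helices and no clefts.

Should she want a single population, she can pair S392C with A527C and omit the proline. This fastens domain II at its closed height. It also distorts the 392 loop, so her description of native contacts should come from wild type.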